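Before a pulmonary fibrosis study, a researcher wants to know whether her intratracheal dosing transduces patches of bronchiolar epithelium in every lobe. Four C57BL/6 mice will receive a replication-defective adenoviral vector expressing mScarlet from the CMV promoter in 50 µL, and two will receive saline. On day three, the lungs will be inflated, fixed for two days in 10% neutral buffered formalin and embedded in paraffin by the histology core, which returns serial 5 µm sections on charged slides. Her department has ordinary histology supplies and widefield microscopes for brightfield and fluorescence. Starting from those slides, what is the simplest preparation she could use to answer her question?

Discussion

The preparation depends on what state the mScarlet is in when the slides come back. Three days of CMV-driven expression from an adenovirus should fill transduced cells with bright, mature protein. It is soluble, but formalin crosslinks it into the cytoplasm before any solvent arrives, so little should wash out. Two days of fixation will probably dim it without extinguishing it.

The serious question is what ethanol, xylene and hot wax do next. They cost fluorescent proteins much of their signal, which is why antibody staining is customary for paraffin sections. However, the chromophore is covalently built into the protein, and any molecules whose crosslinked barrels remain folded can emit once returned to water. She only needs to recognize patches of strongly expressing cells, so even a modest surviving fraction should suffice. Losing weak cells would matter much more if she were measuring transduction efficiency.

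That remaining signal must stand out from fixed lung, where elastin and red cells fluoresce. Background is generally lower in the red channel than in the green, and the saline mice will show its extent. Macrophages may also carry vector or ingested reporter, but they are unlikely to be mistaken for a row of cuboidal cells lining an airway. The same background outlines the bronchioles, making a counterstain unnecessary, and eosin would swamp the signal.

She should therefore dewax in xylene, rehydrate through graded ethanol to PBS, coverslip in buffered glycerol or another aqueous mountant, and view the native mScarlet through a TRITC or Texas Red filter set. She can then score each lobe against saline sections at the same exposure, with no retrieval or antibody. I think this is likely to work, though the loss during processing varies between cores. Because a dark lobe could reflect that loss, she should call one negative only after staining spare sections from separated levels with an anti-RFP antibody that recognizes mScarlet.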